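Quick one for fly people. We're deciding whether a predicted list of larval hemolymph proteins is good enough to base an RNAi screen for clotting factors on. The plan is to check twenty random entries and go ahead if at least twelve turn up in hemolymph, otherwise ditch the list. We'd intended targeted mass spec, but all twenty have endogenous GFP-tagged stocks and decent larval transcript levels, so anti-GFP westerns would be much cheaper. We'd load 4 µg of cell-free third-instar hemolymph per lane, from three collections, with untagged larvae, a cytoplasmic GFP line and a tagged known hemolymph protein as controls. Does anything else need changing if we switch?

Four micrograms is ample for a targeted mass spec injection, but it is a light load for a western. Third-instar hemolymph is very concentrated and dominated by larval serum proteins, so that amount represents only a small fraction of a microlitre, with little of anything else in it.

The tagged known hemolymph protein is meant to show that a real resident would be detected. But well-known hemolymph proteins tend to be abundant, whereas random predicted entries could be orders of magnitude scarcer. With one GFP per molecule at endogenous expression, the blot feels that difference directly. The control could give a strong band while real residents give nothing. Decent transcript levels don't settle this, because circulating abundance also depends on the size of the source tissue, secretion and turnover.

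False positives worry me less. Untagged larvae reveal antibody cross-reactivity, the cytoplasmic GFP line reports leakage from cells, and three collections guard against one bad bleed. The remaining risks mostly point towards false absence, since a tag can impair secretion and a clotting protein can be lost with the pellet. Clot loss would have affected mass spec too, and tagging is unlikely to spoil most of the stocks, but an inadequate load touches all twenty.

That matters with a hard cutoff. If fifteen entries really circulate and just four fall below detection, the count is eleven and a good list gets thrown away. Loading more costs only some extra bleeding, although the serum proteins will eventually distort the gel around 75 to 85 kDa, so I can't raise it indefinitely.

I would switch to westerns but increase the load to about 30 to 40 µg per lane, controls included. If twelve or more give bands of the expected size, go ahead with the screen. If fewer do, run targeted mass spec on just the negatives, using untagged hemolymph, and ditch the list only if the combined count still falls short of twelve.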